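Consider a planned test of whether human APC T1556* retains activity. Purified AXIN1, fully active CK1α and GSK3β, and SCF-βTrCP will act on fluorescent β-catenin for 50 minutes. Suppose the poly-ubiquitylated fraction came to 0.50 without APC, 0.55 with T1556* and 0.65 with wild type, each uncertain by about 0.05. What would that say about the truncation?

The telling detail is that half the substrate would be converted without any APC. Call that baseline B and the fraction with APC F. Stimulation is F/B, and since F cannot exceed one, stimulation cannot exceed 1/B, here twofold. A variant giving half the wild-type increment would sit only 0.075 above baseline, close to the noise. These readings cannot separate partial activity from none.

APC speeds phosphorylation, so take a simple model in which F = 1 − exp(−akt), with k the basal rate and a the acceleration. At large kt, F/B approaches one. At small kt, it approaches a. Such a ceiling is the probable explanation for the narrow window, and you can check by sampling at 2, 5, 15 and 30 minutes for stimulation that starts large and shrinks.

In practice, partly inhibiting GSK3 does widen the window. Titrate CHIR-99021, including vehicle, with wild type and no APC. Given 5 mM ATP and 150 nM AXIN1-kinase complex, 5 µM for 30 minutes gives about sixfold for wild type and threefold for T1556*. Judge the truncation with the chosen dose in all three reactions.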